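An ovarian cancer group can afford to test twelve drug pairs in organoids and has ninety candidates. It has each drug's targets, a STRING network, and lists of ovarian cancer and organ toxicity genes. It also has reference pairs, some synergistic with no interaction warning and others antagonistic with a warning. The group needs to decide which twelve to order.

Most people would first discard candidates with small shortest-path separation from toxicity genes. But consider where those distances come from. Each pair contributes a pool of targets, and a large or central pool can be near almost everything. That may explain, although it is untested, why synergistic, unflagged pairs tend to be nearer both cancer and toxicity genes. The filter could discard the best candidates.

What you need, then, is a measure of where targets preferentially lead. On edges scoring above 400, iterate p ← 0.5Wp + 0.5p₀ to convergence, with W the normalized adjacency matrix and p₀ uniform over pooled targets. Rank non-target genes, keep those above the curve's elbow, and run positive-tailed preranked enrichment.

Within training folds, select disease sets enriched in good references and toxicity sets enriched in adverse ones, choosing cutoffs for balanced accuracy. Disease sets vote +1 above cutoff and −1 below, and toxicity sets vote oppositely. Average within categories, then across them, and shortlist positive scorers. Check held-out specificity before ordering, and assess heart and nerve toxicity separately, since those signals can stay reversed.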